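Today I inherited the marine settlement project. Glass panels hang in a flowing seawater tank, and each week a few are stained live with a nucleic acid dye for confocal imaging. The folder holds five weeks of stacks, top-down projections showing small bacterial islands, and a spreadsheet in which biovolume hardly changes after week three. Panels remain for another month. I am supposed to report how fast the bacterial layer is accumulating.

I cannot trust that flat stretch yet. Even thin, scattered islands might take up dye only at their surfaces, hiding severalfold growth. To see whether ours do, I will open XZ and YZ views through the biggest ones, since projections mask dark middles. From now on I will also image half of each panel and sonicate and scrape the remainder for flow cytometry, multiplying concentration by recovered volume and dividing by area. If I find shells and climbing counts, my rate will come from the counts, with biovolume labelled a lower bound.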